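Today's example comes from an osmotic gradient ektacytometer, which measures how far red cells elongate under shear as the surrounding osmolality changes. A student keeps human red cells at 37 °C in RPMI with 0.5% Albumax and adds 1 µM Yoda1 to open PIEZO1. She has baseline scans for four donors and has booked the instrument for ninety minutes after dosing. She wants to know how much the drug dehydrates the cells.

She should move that booking. At ninety minutes, her treated and vehicle scans will probably indicate the same hydration. This dose dries cells within half an hour in saline with 2 mM calcium, but in her medium you must wait about six hours to see it. Why? Probably because RPMI supplies only 0.42 mM calcium, so the Gardos channel releases potassium slowly. Changing the instrument won't hurry the water out.

Have her scan at 0.5, 3, 6 and 24 hours, with each donor's vehicle sample alongside. She should read Omin, the osmolality at the hypotonic elongation minimum, which tracks half-maximal lysis, and subtract vehicle from treated. A negative difference suggests water loss. Expect little at the first two times.

She also needs proof that her drug works: 1 µM for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

The six-hour figure rests on limited evidence, so she should bracket the onset herself and confirm late shifts by weighing pellets wet and dry.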